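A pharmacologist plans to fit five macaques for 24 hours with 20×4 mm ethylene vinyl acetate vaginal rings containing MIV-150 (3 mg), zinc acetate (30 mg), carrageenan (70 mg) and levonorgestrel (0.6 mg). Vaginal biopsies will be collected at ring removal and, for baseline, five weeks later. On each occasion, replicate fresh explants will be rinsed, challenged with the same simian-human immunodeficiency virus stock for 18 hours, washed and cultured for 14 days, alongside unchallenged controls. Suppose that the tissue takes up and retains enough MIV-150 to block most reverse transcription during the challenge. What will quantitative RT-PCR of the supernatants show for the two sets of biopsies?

I am taking it as given that MIV-150 blocks most reverse transcription during the challenge, so I need to ask whether that difference survives to the readout. Quantitative RT-PCR also detects leftover inoculum, which the drug does not remove. If washing cuts free virus by roughly a thousandfold, both sets could still have measurable RNA at first. That residue should decline with medium changes, however, while productive infection keeps adding RNA. It would hide protection only if the baseline explants barely supported replication, so I would read the trajectories against the post-wash level.

Next I wonder about drug leaching out during 14 days of culture. An 18-hour challenge covers much of the useful life of the inoculum, which loses infectivity over hours to a day or so, and washing removes most of the remainder. Any cells that did become infected could still seed later growth. As a rough illustration, a 90–99% block puts the treated tissue three to seven doublings behind, or about three days to two weeks at one doubling every one to two days. Some explants might therefore rise late, but cumulative output should remain lower, especially if retained drug continues to act.

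Could the later baseline still contain drug? The ring holds about 8 micromoles of MIV-150, only part of which is released in a day. Even allowing a generous tissue half-life of two days, five weeks gives about 17 halvings, or a roughly 100,000-fold fall. Meaningful carryover seems unlikely, and one day of levonorgestrel exposure should also have worn off.

I expect the five-week baseline explants to show viral RNA rising over the first one to two weeks, while the ring-removal explants show much lower levels, mostly flat or declining from residual inoculum, with occasional late breakthrough. Cumulative production might be roughly ten- to a hundredfold lower, depending on the completeness of the block. Unchallenged controls should be negative.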